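A neuroscientist whose GAD65-EGFP mice have green inhibitory neurons in the cortex would naturally assume that green means inhibitory throughout the brain. In the basolateral amygdala, however, many green cells appear to be excitatory, and nobody knows why. A label proved selective in one place can cover a mixture in another.

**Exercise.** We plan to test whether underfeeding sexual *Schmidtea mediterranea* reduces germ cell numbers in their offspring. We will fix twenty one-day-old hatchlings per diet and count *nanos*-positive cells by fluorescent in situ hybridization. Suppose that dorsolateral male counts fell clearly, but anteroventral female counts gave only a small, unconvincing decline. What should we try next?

**Solution.** One label is being read identically in two places. Wherever it includes bystanders, they can dilute a change in the intended cells. With *nanos* as the green label and the anteroventral region as the amygdala, we might wrongly declare the female germ line resistant.

Normally, about 60% of *nanos*-positive cells there lack *piwi-1*, a germ cell and stem cell marker, and are probably somatic. Female counts are inflated about 2.5-fold, while male counts are not. If the extra cells stayed constant, halving female germ cells would lower the total by only a fifth.

Repeat with *nanos*, *piwi-1* and DAPI. Do not switch to *klf4l*, which labels only about 56% of female germ cells. Because diet could change the mixture, count double-positive cells directly in both groups, requiring both signals around one nucleus in individual confocal sections.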